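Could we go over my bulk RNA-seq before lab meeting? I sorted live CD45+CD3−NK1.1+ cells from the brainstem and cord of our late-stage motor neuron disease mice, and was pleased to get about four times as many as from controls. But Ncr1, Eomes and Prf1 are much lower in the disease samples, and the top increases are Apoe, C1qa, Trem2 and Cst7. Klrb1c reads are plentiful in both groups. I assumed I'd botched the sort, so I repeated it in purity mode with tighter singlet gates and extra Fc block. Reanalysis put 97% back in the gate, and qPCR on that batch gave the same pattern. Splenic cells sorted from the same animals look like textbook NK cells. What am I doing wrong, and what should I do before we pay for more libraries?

Your sorting is probably fine. My best bet is that the gate includes disease-associated microglia, whose signature is Apoe, Trem2 and Cst7 alongside C1qa. In symptomatic SOD1-G93A cord, microglia can upregulate Klrb1c and express NK1.1 themselves, which purity mode and Fc block cannot fix. That would keep Klrb1c plentiful while diluting Ncr1, Eomes and Prf1. The evidence is mixed and it may not hold in your mice, so hold the libraries and check these in order:

1. Backgate your existing files. Microglia should be lower in CD45 and higher in side scatter than NK cells.
2. Stain fresh tissue, adding NKp46, CD49b, CD11b, CX3CR1, F4/80 and CD64. Expect microglia to be NKp46−CD64+ and CX3CR1 high. CD45 and CD11b alone won't settle it, since activated microglia raise CD45, CD45-high F4/80+ myeloid cells can also carry NK1.1, and NK cells express CD11b.
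3. Include an NK1.1 fluorescence-minus-one and an isotype on diseased cord. Signal in the first means autofluorescence or spillover, so change fluorophore. Signal added by the isotype suggests Fc binding, as standard block covers CD64 poorly, so try an Fc-silent antibody. Clean controls don't establish that these are NK cells.
4. Sort the NKp46+CD64− and NKp46−CD64+ fractions for Klrb1c, Ncr1 and C1qa qPCR. Klrb1c without Ncr1 in the myeloid fraction supports expression by those cells. If both appear, image the cells for attached or engulfed NK cells.

Then sequence CD45-high CD3−CD64−F4/80−NK1.1+NKp46+CD49b+ cells, pooling mice if necessary. At lab meeting, present the fourfold increase as NK1.1+ cells of unresolved identity, possibly myeloid, since neither NK expansion nor lost cytotoxicity is established.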